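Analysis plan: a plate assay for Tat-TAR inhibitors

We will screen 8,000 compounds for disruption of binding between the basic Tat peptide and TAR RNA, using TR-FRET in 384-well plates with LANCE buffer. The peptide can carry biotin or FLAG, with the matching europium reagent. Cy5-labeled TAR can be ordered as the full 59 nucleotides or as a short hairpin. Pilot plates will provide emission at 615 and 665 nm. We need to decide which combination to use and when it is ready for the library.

The design will be chosen by how much of its signal depends on the binding site. Ranking by brightness would favor nonspecific signal, because biotin-streptavidin detection on either partner stays bright when TAR's binding bulge is deleted. Full-length TAR does the same.

1. We will start with N-terminally FLAG-tagged peptide, comprising the binding motif and a few native flanking residues, together with europium anti-FLAG. The RNA will be the 31-nucleotide 5′-Cy5 hairpin with two stabilizing substitutions. This design gives only about five to ten times background, but known inhibitors suppress it.

2. For each well, we will divide emission at 665 nm by emission at 615 nm and compare the ratio with that of no-peptide wells.

3. Before any optimization, each partner will be replaced in turn with an identically labeled binding-site mutant. Both swaps must bring the ratio well toward background. Some residual signal from the bulge-deleted hairpin is expected.

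4. Excess unlabeled wild-type peptide or RNA must compete, and unlabeled mutants must not. A tenfold excess of wild-type peptide should remove roughly 70% of the signal.

5. Once these checks pass, we will cross-titrate peptide and RNA, expecting near saturation at 50 nM each. Antibody will be titrated separately, since signal peaks at 2.5 nM and falls with more.

6. Plates will incubate for 30 minutes with compounds, then 30 minutes with antibody.

7. We will calculate Z′ = 1 − 3(SD of untreated wells + SD of competitor wells)/|difference between their means|. No-peptide wells will not serve here, because they cannot show that the signal is displaceable.

8. Hits will be confirmed by gel shift and by cell assays with Tat-independent and viability controls.

The library will be run only with a design that passes steps 3 and 4. If either fails, we will change the detection system or RNA construct and retest, however strong the signal.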